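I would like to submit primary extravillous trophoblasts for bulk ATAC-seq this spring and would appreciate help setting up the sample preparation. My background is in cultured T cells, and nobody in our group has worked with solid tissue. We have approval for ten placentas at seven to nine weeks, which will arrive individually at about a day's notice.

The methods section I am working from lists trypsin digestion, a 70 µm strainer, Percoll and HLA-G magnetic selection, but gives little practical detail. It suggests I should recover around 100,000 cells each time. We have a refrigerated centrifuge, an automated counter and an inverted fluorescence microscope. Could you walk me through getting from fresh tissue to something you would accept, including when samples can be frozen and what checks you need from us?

Process each placenta fresh, freeze after tagmentation and cleanup, and amplify the libraries together. Pilot the first with shallow sequencing, including a T cell control.

- Collect in cold medium, rinse away blood, and scrape the feathery villi off the chorionic membrane.
- Digest in 0.25% trypsin with 0.1 mg/mL DNase I at 37°C for two or three 10-minute rounds, quenching each with serum.
- Strain, layer over 25%/60% Percoll, and spin at 1,200 g for 20 minutes at room temperature, brake off.
- Wash the interface cells twice, filter at 30 to 40 µm to remove clumps, and select cold. Expect variable yields.
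- After the checks below, lyse 50,000 cells following Omni-ATAC, count nuclei, tagment for 30 minutes at 37°C, purify, and store at −20°C.

The main trap is syncytial fragments, which stain weakly for HLA-G and can survive straining, Percoll and selection, each adding several unwanted nuclei. Counters and flow can miss them or score them as cells. Before lysis, count several hundred Hoechst-stained objects by haemocytometer. Remove large multinucleated pieces from the thinly spread eluate with a micropipette under your microscope, then recount. If there are too many, trial a strainer around 20 µm, checking cell loss, or sort live HLA-G-bright singlets and inspect again.

I would want about 90% viability, 90% HLA-G positivity, almost no multinucleated pieces, and intact single nuclei after lysis. Send images, flow plots including ungated events, counts, gestational age and processing times.

If yield is low, 10,000 to 25,000 clean cells can work. If time runs short, slow-freeze selected cells in serum with 10% DMSO, but expect losses and treat all donors alike.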